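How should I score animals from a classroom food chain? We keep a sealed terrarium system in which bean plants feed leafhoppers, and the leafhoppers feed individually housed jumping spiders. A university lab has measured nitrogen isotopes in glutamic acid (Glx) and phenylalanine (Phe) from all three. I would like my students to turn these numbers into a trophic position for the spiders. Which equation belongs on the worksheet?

Your numbers arise because feeding enriches Glx in nitrogen-15 while barely changing Phe. Leafhoppers widen that gap by about 7.6‰, but spiders apparently add only about 1.9‰. The textbook equation would therefore put yours near 2.25 instead of 3.

Give the last step its own term: position = 2 + (spider gap − bean gap − 1.89)/7.64, where each gap is δ15N_Glx − δ15N_Phe. Leave the divisor alone, since the leafhopper step is ordinary.

The 1.89 is provisional, so have students check it by subtracting the leafhopper gap from the spider gap.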